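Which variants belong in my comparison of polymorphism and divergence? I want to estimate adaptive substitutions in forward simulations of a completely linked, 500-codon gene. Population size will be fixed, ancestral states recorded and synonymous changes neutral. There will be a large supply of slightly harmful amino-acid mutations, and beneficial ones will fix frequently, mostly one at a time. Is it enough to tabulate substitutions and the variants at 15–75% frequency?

**Best answer:** Keep the 15% floor, but include every unfixed variant above it. In simulations like yours, beneficial mutations drag harmful ones to fixation, and the 15–75% McDonald–Kreitman estimate credits those passengers to adaptation. The wider window reduces this overestimate, though some can remain.

Calculate kA − kS × PA/(PS + 1). The k terms are amino-acid (A) and synonymous (S) substitutions, and the P terms count unfixed variants with derived frequency of at least 15%. Bootstrap whole sequences for intervals.

Don't make this your universal default. With few slightly harmful mutations, 15–75% is less biased. With infrequent sweeps and strong background selection, meaning loss of linked variation as harmful mutations are purged, both windows tend to underestimate.

**Reply:** Does anyone actually know why the extra variants help?

**Answer:** The improvement is established in these simulations, but its explanation is less certain. Common variants probably capture harmful mutations being dragged upward. Some may instead be beneficial and lower the estimate through a cancellation of errors. Either way, use the wider window for your runs and report the 15–75% value alongside it.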